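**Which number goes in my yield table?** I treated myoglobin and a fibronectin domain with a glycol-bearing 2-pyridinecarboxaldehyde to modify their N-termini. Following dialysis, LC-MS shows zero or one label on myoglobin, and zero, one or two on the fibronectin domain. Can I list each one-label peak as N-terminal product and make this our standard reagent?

**Best answer:** Call those peaks "singly modified" for now. Your fibronectin domain evidently has another reactive site, and its one-label peak could include molecules labeled only there. Intact mass cannot settle that, so sequence the modified peptides from a digest by MS/MS, allowing for non-lysine sites. Cleaner myoglobin results offer no reassurance, because selectivity and durability belong to each protein–reagent combination. Test both proteins against other pyridinecarboxaldehydes and a triazolecarbaldehyde, then remeasure after dialyzing for your intended storage time. Standardize only if one reagent leaves enough single, terminal label on both.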